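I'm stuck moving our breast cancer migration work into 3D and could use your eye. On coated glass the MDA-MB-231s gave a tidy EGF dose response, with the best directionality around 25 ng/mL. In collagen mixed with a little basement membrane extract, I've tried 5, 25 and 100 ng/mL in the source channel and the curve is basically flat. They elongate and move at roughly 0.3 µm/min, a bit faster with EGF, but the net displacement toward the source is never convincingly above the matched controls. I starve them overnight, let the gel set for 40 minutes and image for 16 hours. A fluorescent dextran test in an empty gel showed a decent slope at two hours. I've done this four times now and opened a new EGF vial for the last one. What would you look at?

I'd first check whether the gradient lasts. EGF is small enough to cross a millimeter of gel in an hour or two, while your cells cover only about 18 µm an hour, so a slope at two hours says little about the other fourteen. The speed increase suggests your EGF is fine.

1. The gradient may be fading or being washed aside. Repeat the test with 10 kDa dextran in a cell-laden gel for all 16 hours, adding 1 µm beads to the medium to reveal flow. If it flattens, use much larger source and sink reservoirs, refresh both every few hours, or perfuse them. Keep the levels equal and the chamber humidified.

2. The cells may see less EGF than you supply. They consume it, which dextran won't show, and tubing and plastic adsorb it. Include 0.1% BSA and drop to about 200,000 cells/mL if you're above that. Staining for phospho-ERK across the gel an hour or two after addition will show roughly how far the signal reaches.

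3. The matrix may be masking a weak bias. Fibers aligned during loading steer these cells strongly, and basement membrane extract brings its own growth factors. See whether control tracks share an axis, and try plain collagen at 1.5 to 2 mg/mL or growth factor reduced extract.

Before setting up anything, reanalyze your four runs in four-hour windows and by distance from the source, using forward migration index. An early bias that disappears points to decay, while a bias only near the source suggests limited reach. If your matched controls are uniform EGF and also lean toward the channel, compare against no EGF too, since uptake or binding might leave a weak gradient in them that hides a small response.

For the next run, let the cells spread in the gel for several hours before adding EGF, so the best gradient isn't spent on round cells. Compare a maintained 50 ng/mL source with uniform EGF, no EGF and a 10% serum gradient. If serum steers them and a stable EGF gradient doesn't, EGF may mainly drive speed in this matrix, which is a reasonable result to report.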